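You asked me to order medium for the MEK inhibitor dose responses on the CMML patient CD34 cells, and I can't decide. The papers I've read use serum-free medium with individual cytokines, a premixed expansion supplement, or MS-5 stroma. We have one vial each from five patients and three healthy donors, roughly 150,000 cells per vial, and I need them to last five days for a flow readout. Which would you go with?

I'd go with serum-free medium and individual cytokines. Cytokine strength shifts MEK inhibitor sensitivity, so you want to control it. Order StemSpan SFEM II or an equivalent, plus SCF, FLT3L and TPO, and start with each at 50 ng/ml, which should comfortably support five days. Get GM-CSF too, since CMML cells are often hypersensitive to it, and 0.1 to 1 ng/ml is a useful addition if that response is what we want to test.

A premix is better when yield is the priority, but strong, fixed stimulation can obscure differences between patients and controls. MS-5 is useful for longer cultures, poorly surviving samples or testing stromal protection, but the drug also acts on the stroma, and the flow gets messier.

Budget on recovering 75,000 to 100,000 live cells per vial. Seven doses plus vehicle, in triplicate at 2,500 cells per well, takes 60,000. Use round-bottom 96-well plates with 150 to 200 µl per well and PBS around the edge. For trametinib, I'd use half-log steps from 0.3 to 300 nM, with DMSO matched at 0.1% or less. If recovery is poor, drop to duplicates before losing doses.

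Thaw gently with DNase, rest overnight in the full cytokine medium, then count and dose. At that density they shouldn't need feeding. Read out with a viability dye, CD34, CD38, CD14 and counting beads, normalising each donor to their own vehicle wells. Use total live cells as the main endpoint, because some will lose CD34. Take a day zero bead count as well, so you can distinguish arrest from net loss and correct for faster-growing samples looking more sensitive.

Since there's only one vial each, rehearse the whole assay on spare cord blood or commercial CD34 cells first. Then run the real samples in three batches with a healthy donor in each, using the same medium and cytokine lots throughout.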